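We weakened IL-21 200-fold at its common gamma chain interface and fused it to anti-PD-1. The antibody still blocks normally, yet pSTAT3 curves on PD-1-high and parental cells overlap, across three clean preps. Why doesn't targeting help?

You probably weakened the wrong interface for targeting to rescue. IL-21 binds IL-21R with high affinity, then recruits the common gamma chain weakly. Antibody targeting mainly helps the first step by concentrating cytokine at the cell surface. Your mutein likely still captures IL-21R well on both lines, and its defect comes afterward, within the membrane, where a PD-1 tether adds little.

That isn't certain for IL-21, so compare mutein and wild-type binding to parental cells by flow, using matched Fc fusions. If binding is similar, I'd restore the gamma chain interface and make a small panel weakened at IL-21R, spanning roughly 10- to 1,000-fold. Favor variants that lose most cell binding but still signal at high concentrations. Compare targeted and isotype fusions on both lines using pSTAT3 at 15 to 30 minutes. Include a preblock with excess parental anti-PD-1, which should erase any real targeting shift. A reduced plateau relative to wild-type IL-21 in your existing curves would support a recruitment defect.

The next possibility is geometry, since normal blockade doesn't show that PD-1 and the cytokine receptor can be engaged together. If the IL-21R variants also fail, try a longer flexible linker, the other fusion terminus or a different PD-1 epitope.

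Before cloning, confirm that the fusion stains your PD-1-high cells and that both lines respond similarly to wild-type IL-21. Extend the new titrations into the subpicomolar range so you don't miss the shift, and choose on the window between lines while requiring a good plateau.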